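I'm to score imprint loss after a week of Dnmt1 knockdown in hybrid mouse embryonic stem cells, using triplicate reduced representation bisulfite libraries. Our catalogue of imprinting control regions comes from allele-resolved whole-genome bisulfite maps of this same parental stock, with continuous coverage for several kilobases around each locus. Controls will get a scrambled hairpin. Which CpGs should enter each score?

Using a coordinate list means rejecting everything outside it unseen, which undercounts whenever true cases lie beyond the line. Approximate imprint catalogues can do that, stranding most of a locus's affected CpGs in a gap or flank, so that intervals need merging or extending.

But that requires boundaries that disagree with the imprint in my cells. Ours were drawn from where the two alleles actually differ in this stock, with the surrounding DNA fully read. The gaps and flanks have already been examined.

I'll use ordinary overlap, keep CpGs with at least 20 reads in every sample, and average their percent methylation by locus, comparing knockdown with control on the existing boundaries.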